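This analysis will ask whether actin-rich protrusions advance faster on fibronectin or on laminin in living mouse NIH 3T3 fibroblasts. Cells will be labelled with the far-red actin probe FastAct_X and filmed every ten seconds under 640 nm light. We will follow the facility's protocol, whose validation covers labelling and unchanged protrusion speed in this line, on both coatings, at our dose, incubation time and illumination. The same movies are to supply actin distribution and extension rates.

We will measure extension directly from the FastAct_X movies, keeping to the facility's settings. For each advancing edge, we will plot position against time and take the slope as its speed. Actin distribution will come from background-subtracted intensity profiles drawn inward from that edge.

Location and speed do need separate samples in the archaeon Ca. Lokiarchaeum ossiferum. Its living cells hardly stain with FastAct_X or SiR-actin, and although the original FastAct labels them, their protrusions grow at approximately half the unstained rate in the resulting movies. The mistake there is to rely on a probe's record in very different cells. Our validation applies to the very mammalian line, surfaces and imaging conditions we will use, and it covers speed as well as labelling.

We will therefore add no probe comparison or separate unstained series. Speeds will be averaged per cell and then per independent experiment, and we will report the difference between fibronectin and laminin with a 95% confidence interval.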